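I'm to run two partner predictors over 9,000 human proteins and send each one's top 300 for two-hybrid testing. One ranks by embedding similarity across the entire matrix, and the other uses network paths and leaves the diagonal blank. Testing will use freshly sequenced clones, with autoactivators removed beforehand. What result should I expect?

People will worry about baits that fire the reporter alone, but those will already be gone.

The odd feature is that only one contestant can pick from a particular class of answers. If that class scores well anyway, access to it will masquerade as merit. Likewise, a pipette microscope overstates a film's thickness when the support is more strongly charged, because charge also enters the reading.

Every protein is maximally similar to itself, so I expect self-pairs to crowd the embedding list. Self-interactions are far denser than others, so it may confirm respectably while revealing almost no partners.

Before ordering clones, I'll count those self-pairs. Then I'll mask the diagonal and training pairs, take a new 300 from each model, and include positive and random references. Any self-pairs we test will be reported separately. Only the off-diagonal confirmations can tell me which finds partners better.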